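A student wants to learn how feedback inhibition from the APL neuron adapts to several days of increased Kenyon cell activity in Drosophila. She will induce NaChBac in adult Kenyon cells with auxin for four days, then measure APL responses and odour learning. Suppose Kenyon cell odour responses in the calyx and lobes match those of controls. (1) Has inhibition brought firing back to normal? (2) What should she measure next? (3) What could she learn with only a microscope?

(1) Calcium can enter without spikes, so that conclusion does not follow. Four-day adult NaChBac strongly suppresses Kenyon cell spiking and impairs learning while axonal and dendritic responses look normal.

(2) She should patch somata in vivo on day four, giving expressing cells and identically induced channel-free controls matching current steps. Only fast, narrow spikes count, never plateaus.

(3) Cell-body ΔF/F, averaged over several odours and all cells, can uncover a deficit but cannot confirm normal spiking. She should obtain spike counts before deciding what APL is adapting to.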